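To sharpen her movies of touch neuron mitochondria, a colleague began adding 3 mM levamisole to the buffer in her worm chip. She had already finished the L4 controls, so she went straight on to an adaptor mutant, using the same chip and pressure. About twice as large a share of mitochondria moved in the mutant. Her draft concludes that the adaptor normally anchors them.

The draft cannot yet support that conclusion, because only the mutants received levamisole. Although it stills the worm, this dose can roughly double the moving fraction even inside the same chip, while slowing anterograde movement. She should repeat both genotypes without drug at equal pressure, calculate moving over total mitochondria per animal, and report speed separately. Since the drug effect rests on limited evidence, she should also image controls with levamisole, both in the chip and on agarose. If both groups rise to the mutant's level, the drug alone could explain her finding.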